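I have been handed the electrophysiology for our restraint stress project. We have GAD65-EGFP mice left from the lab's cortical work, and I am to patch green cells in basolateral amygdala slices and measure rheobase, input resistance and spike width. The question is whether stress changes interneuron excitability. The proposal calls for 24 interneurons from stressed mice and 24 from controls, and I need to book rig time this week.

Ordinarily I would patch 48 green cells and average each group, but that assumes green means GABAergic. Although this line is selective in cortex, about a third of its green cells in the basolateral amygdala appear to be principal neurons. They would pull my averages toward their own properties, and a stress effect on them could pass for an interneuron effect. Each cell needs an identity that does not depend on fluorescence.

First, I will stain sections from several of our mice for CaMKII alongside interneuron markers, ideally confirming with Slc17a7 and Gad1 in situ hybridization. Without an excitatory marker, principal neurons would just look like unclassified interneurons. The one-third figure rests on limited staining with one antibody, so I want my own value of p, the number of green cells with the excitatory marker divided by the number of green cells examined.

Second, I will budget at least N/(1 − p) recordings for N interneurons. Until I have p, that means about 1.5N, or 36 cells per group, with extra time for failed fills.

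Third, and most important, I will fill and classify every cell. Densely spiny, pyramidal-like dendrites and CaMKII staining will indicate a principal neuron. Sparsely spiny dendrites and VGAT-positive boutons will indicate an interneuron. A large soma should make me suspicious, but I cannot decide by size or firing, because CCK basket cells are also large and have fairly broad spikes.

Fourth, I will report confirmed interneurons, principal neurons and unresolved cells separately, and base the stress comparison on the confirmed interneurons.

Finally, I will compare my recorded principal fraction with the histology. If it is near zero, I should suspect my classification or my choice of cells. I will also rerun the comparison with unresolved cells included to see whether the conclusion changes.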